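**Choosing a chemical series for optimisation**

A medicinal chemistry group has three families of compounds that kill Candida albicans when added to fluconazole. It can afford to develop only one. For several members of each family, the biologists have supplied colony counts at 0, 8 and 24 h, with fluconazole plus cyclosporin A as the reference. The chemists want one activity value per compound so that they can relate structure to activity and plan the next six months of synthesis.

The chemists will optimise whatever that value rewards, so it must measure lasting killing. The available counts cannot supply it. Fluconazole plus cyclosporin A can kill well on the first day and regrow by the third, while an equally fast partner holds counts at the detection limit. Early slopes could therefore commit the group to a family whose effect is temporary.

Repeat the assay before choosing. Inoculate replicate cultures near 10⁵ CFU/ml, with untreated and single-drug controls, and add fluconazole plus brefeldin A as a reference for sustained killing. At 0, 24, 48 and 72 h, plate washed cells on drug-free agar, using serial dilutions and 100 µl undiluted. Give the chemists this value:

Net kill = log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h).

Favour the family that most consistently reaches three logs. Enter compounds below 10 CFU/ml as ties, and retest them at lower doses before drawing structural conclusions. Evidence for regrowth covers few conditions, so inspect each family's curves for a late rise.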